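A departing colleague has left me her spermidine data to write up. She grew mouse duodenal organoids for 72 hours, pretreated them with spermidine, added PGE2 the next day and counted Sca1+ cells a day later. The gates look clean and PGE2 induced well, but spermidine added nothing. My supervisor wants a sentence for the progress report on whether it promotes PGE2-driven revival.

I can only write, "No enhancement with Day 3 addition; untested while YAP was active early." Her dosing began as the spontaneous YAP pulse was ending, when a compound that merely extends it can fail completely. PGE2 works even then, so her control doesn't settle this.

I'll repeat her dose on Day 1, refresh with or without PGE2 on Day 2, and harvest age-matched groups on Day 3, looking for reproducibly positive (combination − PGE2) − (spermidine − vehicle). The precedent is just one compound, so I'll run an equally long Day 3 arm alongside.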